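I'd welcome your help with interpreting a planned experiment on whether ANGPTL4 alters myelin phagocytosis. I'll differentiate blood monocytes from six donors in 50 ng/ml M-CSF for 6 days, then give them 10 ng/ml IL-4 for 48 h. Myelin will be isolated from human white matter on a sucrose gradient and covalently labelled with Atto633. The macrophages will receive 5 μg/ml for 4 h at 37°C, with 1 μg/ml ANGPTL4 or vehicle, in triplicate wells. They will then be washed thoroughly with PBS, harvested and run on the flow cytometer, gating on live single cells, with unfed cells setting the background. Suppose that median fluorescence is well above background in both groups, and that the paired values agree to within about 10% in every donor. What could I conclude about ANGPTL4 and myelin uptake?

Atto633 fluoresces whether myelin is inside a cell or stuck to it, so surface binding deserves a thought. To hide a true halving of uptake within your 10% margin, though, surface myelin would have to supply roughly 80% of the signal, or rise just enough to compensate. These macrophages are avid phagocytes and engulf bound particles within minutes to tens of minutes. After four hours at 37°C, thorough washing and harvesting, most of the signal should be internal. A cytochalasin D well would put a number on the remainder, but it is unlikely to change the reading.

The other possibility is a plateau that hides a difference in rate. At 5 μg/ml the cells are unlikely to be full, and clearing nearly all the myelin is also unlikely within four hours at ordinary plating densities, since the fragments must first reach the cells. A brief early delay could still go unnoticed.

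You could reasonably conclude that 1 μg/ml ANGPTL4 has no substantial effect on four-hour myelin uptake by IL-4-treated human macrophages, with any effect probably around 10% or less. That conclusion concerns uptake of labelled myelin particles. It leaves open effects on subsequent lipid processing or lipoprotein lipase-dependent lipid uptake, which this assay does not measure.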